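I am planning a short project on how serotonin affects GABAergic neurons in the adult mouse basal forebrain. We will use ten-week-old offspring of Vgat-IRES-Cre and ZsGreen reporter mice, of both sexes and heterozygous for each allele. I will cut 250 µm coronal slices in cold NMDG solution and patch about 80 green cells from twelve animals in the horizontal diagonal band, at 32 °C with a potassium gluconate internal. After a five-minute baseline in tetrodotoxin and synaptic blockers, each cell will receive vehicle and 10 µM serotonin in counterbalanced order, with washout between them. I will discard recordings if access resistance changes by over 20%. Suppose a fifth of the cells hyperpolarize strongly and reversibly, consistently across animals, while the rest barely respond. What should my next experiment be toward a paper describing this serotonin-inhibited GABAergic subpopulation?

The hyperpolarization itself would be convincing. Tetrodotoxin and synaptic blockers make a network effect unlikely, while counterbalanced vehicle, washout and your access criterion argue against perfusion artifacts or deteriorating recordings. Whole-cell dialysis could weaken some responses and lower your count, but it would hardly create about sixteen strong, reversible responders spread across animals.

What does green tell you about those sixteen cells, though? It means that Cre was active under the Vgat locus at some point in their history. Once recombination occurs, ZsGreen stays on, however weak or brief that expression was. This matters in the horizontal diagonal band, where GABAergic neurons are intermingled with cholinergic neurons, many of which also express Vgat and can release GABA. Your cross can therefore label cholinergic cells while working exactly as designed, although results differ between labs on how many it labels.

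Serotonin can also hyperpolarize basal forebrain cholinergic neurons through 5-HT1A receptors. If they make up a minority of your green cells, you could get just the split you describe, and it would repeat across animals because every mouse carries the same labelling system. Receptor antagonists, reversal potentials and projection tracing could all then give clean results, while your paper presented a familiar cholinergic response as a new GABAergic subpopulation. Soma size would not reliably separate the two, since some GABAergic cells here are also large, and tetrodotoxin removes firing pattern as a clue.

I cannot tell from these facts whether the responders are cholinergic, but it is plausible enough that their identity should come before their mechanism. Repeat the serotonin protocol with biocytin in the pipette, then stain for choline acetyltransferase, scoring responders and nonresponders blind to their physiology. If you have not started, build this into the planned eighty cells. Because long recordings can weaken staining, keep them brief and accept a negative only where neighbouring cholinergic cells stain at the same depth. Mostly negative responders would justify pursuing your subpopulation, whereas mostly positive ones would mean you are studying cholinergic neurons with a history of Vgat expression.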